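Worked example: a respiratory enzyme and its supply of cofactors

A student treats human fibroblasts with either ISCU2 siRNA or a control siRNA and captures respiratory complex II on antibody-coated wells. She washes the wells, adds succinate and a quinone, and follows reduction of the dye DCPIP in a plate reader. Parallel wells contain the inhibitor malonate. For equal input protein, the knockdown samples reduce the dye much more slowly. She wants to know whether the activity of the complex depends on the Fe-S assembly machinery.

The direct comparison answers her question. Caution is needed when a large mitochondrial complex is captured and its iron is counted, as in ⁵⁵Fe labeling. Cells lacking ISCU2 accumulate mitochondrial iron, which probably aggregates and comes down with the complex, so counts can rise despite cluster loss. Specificity is then better tested by depleting the ligating subunits. Here, however, the measurement is succinate-driven catalysis. Stray iron cannot stand in for a working enzyme, and ISCU2 depletion is an appropriate test.

Take the initial slope of absorbance at 600 nm for each well. Subtract the slope of its malonate partner, and divide by input protein. Then calculate the remaining activity as the corrected knockdown rate divided by the corrected control rate. Repeat with independent transfections, confirm depletion by blot, and show rescue with RNAi-resistant ISCU2.

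A reproducible decrease shows that activity depends on the assembly machinery. Blot for SDHB as well, because this subunit is often degraded when it lacks its clusters. Laboratories have mixed results with the iron-counting artifact, so anyone adding a radiolabel should first check lysate iron and control captures.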